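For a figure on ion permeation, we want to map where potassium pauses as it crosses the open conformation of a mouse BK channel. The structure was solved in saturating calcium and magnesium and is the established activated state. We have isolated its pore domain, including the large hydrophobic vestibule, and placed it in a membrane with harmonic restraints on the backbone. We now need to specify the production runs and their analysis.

Keep the backbone restraints and map the ions as planned. Restraints can give a false verdict when a possibly closed pore needs to contract before its hydrophobic cavity dries. This structure is already established as open, so a hydrated vestibule is the correct state to sample.

1. Minimize and equilibrate for about 50 ns at 1000 kJ/mol/nm². Leave side chains and the selectivity filter free, since their local motion affects ion passage.
2. Run five replicas of roughly 1 µs in 1 M KCl, with a field equal to 300 mV divided by the box height.
3. Verify that lipids stay out of the vestibule and that ions complete the crossing.
4. Align frames on the filter, bin potassium positions along the pore axis, and divide by the number of frames to obtain occupancy.
5. Measure residence times at each peak, and estimate uncertainty from the spread between replicas.

Label the figure as the deposited open conformation, and give the restraints, voltage and salt concentration, since these can influence occupancy.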